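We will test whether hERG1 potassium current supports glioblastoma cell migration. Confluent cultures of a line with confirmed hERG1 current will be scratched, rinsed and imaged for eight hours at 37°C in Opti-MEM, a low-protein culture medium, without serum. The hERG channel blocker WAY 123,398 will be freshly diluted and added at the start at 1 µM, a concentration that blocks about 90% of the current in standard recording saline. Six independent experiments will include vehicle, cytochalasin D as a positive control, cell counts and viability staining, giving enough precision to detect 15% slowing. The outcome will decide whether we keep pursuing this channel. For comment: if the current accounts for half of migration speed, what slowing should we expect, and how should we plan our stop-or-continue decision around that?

If the current supplies half the speed and I remove 90% of it, proportionality gives 45% slowing, three times what we can detect. But that 90% belongs to recording saline, so I need to follow the drug into the scratched culture.

Rinsing removes most residual serum, and fresh dilution makes a degraded working solution unlikely. The drug then enters Opti-MEM. There is little protein to bind it, so heavy sequestration seems unlikely too, although that does not establish equal potency in a much more complex medium at 37°C.

Next it must reach its site. From my knowledge of this drug class, it crosses the membrane and enters the pore from inside once the channel opens. Recording protocols usually force opening with depolarizing pulses, whereas these cells sit at their own resting voltage. That could delay block. Still, channels that support migration by conducting must open sometimes, and eight hours is generous, so I doubt the drug will fail completely. What survives is the risk that medium, temperature and voltage together shift its potency.

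How much would matter? With simple binding, 90% block at 1 µM implies half block near 0.11 µM. A tenfold shift leaves 47% block and about 24% slowing. A thirtyfold shift gives about 12% slowing, which we could miss even though the hypothesis is true.

Finally, the cells close the gap. Division should contribute little in eight hours, and counts and viability cover growth and toxicity. Cytochalasin shows that we can see slowing, but nothing shows that hERG1 was blocked. All six repeats would share that blind spot.

So I regard 45% as roughly the best case, and I cannot confidently predict how close we will get. Before scratching, I will measure block in Opti-MEM at 37°C, exposing cells at their resting voltage and reading the first test pulse, then adjust the dose if necessary to reach about 90%. With that verified, we continue if healthy cells slow by at least 15%, and stop if the confidence interval excludes that much slowing.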